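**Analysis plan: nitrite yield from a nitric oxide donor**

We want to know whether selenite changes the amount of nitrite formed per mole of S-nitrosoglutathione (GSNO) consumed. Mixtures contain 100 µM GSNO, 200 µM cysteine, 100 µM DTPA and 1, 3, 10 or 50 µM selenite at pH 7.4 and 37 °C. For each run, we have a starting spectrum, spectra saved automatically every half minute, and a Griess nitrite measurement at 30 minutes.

The yield depends on its denominator, which we will take from the lowest point of each absorbance trace. At 10 µM selenite and above, GSNO can be exhausted in about five minutes or less, and secondary products then raise the signal to a plateau. Subtracting A500 leaves part of that rise. Using the final spectrum could roughly halve apparent consumption and double the yield, creating a false selenite effect.

1. We will plot A = A334 − A500 against time and record A_min and when it occurs.
2. We will examine the spectra for loss of the 334 nm band and for rising uncorrected A480, which signals products.
3. Consumed GSNO will be calculated as 100 µM × (A_start − A_min)/A_start.
4. Yield will be blank-corrected nitrite divided by consumed GSNO. Where the trace rebounds, decay and product formation may overlap, so consumption will be labelled a lower bound and yield an upper bound.

Nitrite recovery may be only about 70% even after complete breakdown. We will therefore not count missing nitrite as surviving GSNO.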